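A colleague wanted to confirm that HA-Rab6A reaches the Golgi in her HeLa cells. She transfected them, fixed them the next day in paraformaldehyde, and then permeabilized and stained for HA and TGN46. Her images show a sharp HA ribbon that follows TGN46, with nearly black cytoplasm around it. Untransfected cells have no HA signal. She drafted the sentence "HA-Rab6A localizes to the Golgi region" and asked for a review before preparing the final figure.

Her preparation is appropriate, and the sentence can stand.

The thing to look for with an overexpressed Rab is a haze of soluble protein immobilized by the fixative. Rab12, for example, can look entirely diffuse with either an N-terminal or a C-terminal tag, because its cytosolic pool covers its Golgi pool. The remedy in that case is a short exposure to cold digitonin and a washout before fixing. That remedy has a mixed record across labs, so anyone using it should confirm that soluble GFP escapes and the organelles stay intact.

In her images, however, the cytoplasm is already dark and the ribbon is plainly resolved. Nothing is covering the structure she wants to see. Extraction would add handling and could remove weakly bound protein without improving the answer. She should make the final figure by her existing routine:

1. Transfect a fresh set of coverslips, keeping one untransfected, and rinse them with PBS the following day.
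2. Fix straight away with 4% paraformaldehyde for 15 minutes, and rinse off the fixative with PBS.
3. Give them 30 minutes in blocking solution, made of PBS plus 0.1% Triton X-100, 0.2 M glycine and 2.5% fetal bovine serum.
4. Apply the HA and TGN46 antibodies, wash, and apply distinguishable fluorescent secondaries. Wash once more before mounting.
5. Collect unsaturated confocal images, using identical settings for the untransfected control and single-stained samples to check for bleed-through.
6. Present representative cells as separate channels and a merge, without clipping the background.

She should keep the claim as modest as it is now. Overlap with TGN46 at this resolution places the tagged protein in the Golgi region, but it neither identifies a particular cisterna nor rules out smaller amounts elsewhere in the cell.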